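A spectrometer reports how much signal there is at a wavelength, and we supply the name of the molecule. When two substances respond there, one gets credit for both.

Spores lacking dipicolinic acid can seem well stocked with it when their boiled extract is read in the ultraviolet. Unidentified material absorbs in its place, and a more specific test, using terbium fluorescence, is needed to show the shortage.

Or follow the breakdown of S-nitrosoglutathione with a thiol and ample selenite. Absorbance falls, then climbs as secondary products form, so a late reading suggests that starting material remains. In each case a buffer blank misses the impostor.

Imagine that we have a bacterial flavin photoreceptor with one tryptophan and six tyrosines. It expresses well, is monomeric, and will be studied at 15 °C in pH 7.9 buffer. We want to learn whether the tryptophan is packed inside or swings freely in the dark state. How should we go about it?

Any fluorescence approach means naming the source of a band that other residues might share. Our likely impostor is tyrosinate, which can form in proteins near pH 8. Even 295 nm light excites it, and its emission at 340-345 nm could make a packed tryptophan seem partly exposed. Unlike the secondary products, it would be there from the start, so reading early won't help.

Begin with a tryptophan-free variant under matched conditions. If it gives negligible light, use the native tryptophan. If it emits, change to a specific probe, as with the spores. Incorporate 7-azatryptophan, confirm normal activity, excite at 310 nm and record anisotropy decay near 380 nm. A correlation time around 1 ns means a mobile side chain, while one matching whole-protein tumbling means a fixed one.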